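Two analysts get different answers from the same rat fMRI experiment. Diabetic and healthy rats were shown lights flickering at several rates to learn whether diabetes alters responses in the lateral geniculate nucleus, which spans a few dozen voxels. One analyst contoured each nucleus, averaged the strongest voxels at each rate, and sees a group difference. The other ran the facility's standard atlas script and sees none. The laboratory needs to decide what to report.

**Likely cause.** These amplitudes are produced by drawing a boundary and keeping a few high-ranking voxels inside it. A generous contour may capture a vessel or adjacent activity, whereas an atlas may cut off a poorly aligned peak. Either could affect one group more. In human tinnitus work, a collicular increase can disappear on moving from manual contours to a template with fixed voxels, apparently mostly because of the boundary. That evidence is narrow, so test whether the explanation fits your rats.

**Remedy.** Comparing the two existing outputs cannot locate the problem, because several choices may have changed together.

1. Settle on one list of animals and one statistical model. Keep the originally declared primary analysis, or acknowledge that there was none.
2. Have the contours drawn blind to diabetic status, and keep the atlas mask alongside them.
3. For both, take the top 10% of voxels by each flicker rate's t-statistic and, separately, by an omnibus F-test of all rates against baseline. Base rate comparisons and connectivity on the F-selected set so that they concern the same voxels.
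4. Include whole-mask means, or selection from independent runs, to limit selection bias.
5. Compute 100 × mean condition coefficient / mean baseline signal in the matching voxels for every variant.
6. List each variant's group means, difference and confidence interval. Swap only the boundary first, since it is the main suspect, and then only the selection rule.
7. Calculate contour minus atlas amplitude per rat and compare diabetic with healthy animals. One significant and one nonsignificant result do not demonstrate that interaction.
8. If disagreement persists, check whether the groups differ in mask volume, registration or temporal signal-to-noise, and whether chosen voxels stray outside the nucleus.

**What to report.** State an effect of diabetes confidently only when both boundaries give the same direction and roughly the same size. Otherwise, present both and say that the answer depends on the method. The atlas result is not automatically the correct one.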